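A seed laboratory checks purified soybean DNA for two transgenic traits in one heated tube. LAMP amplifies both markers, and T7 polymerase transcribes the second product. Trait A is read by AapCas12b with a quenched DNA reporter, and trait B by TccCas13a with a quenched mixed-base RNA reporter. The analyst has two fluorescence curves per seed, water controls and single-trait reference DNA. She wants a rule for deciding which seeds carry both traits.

Fluorescence records that a reporter was cut, whichever enzyme cut it. Before the RNA reporter is depleted, its signal grows approximately as

rate = background + p × [active Cas13a] + q × [active Cas12b],

where p and q describe each enzyme's activity on that reporter.

Reading this channel as trait B assumes that q is negligible. Yet AapCas12b can cleave mixed-base RNA, making an A-only seed appear to carry both traits. Whether q matters differs among assays, so it must be measured in your buffer at your temperature.

Water sets both enzyme terms to zero and reveals nothing about q. Abundant trait A reference alone removes only the Cas13a term. Run that in the full mixture and subtract the water signal. If nothing remains, keep the design. A remainder that requires activated Cas12b and survives omitting Cas13a establishes that q matters.

Because q depends on the reporter, choose poly(U), which AapCas12b spares. Detect B with HheCas13a, which prefers poly(U), after screening primers and guides to verify its one-pot signal. Read A with poly(T) DNA, and limit TccCas13a to an internal control. Call double positives only once A alone leaves B's channel at baseline.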